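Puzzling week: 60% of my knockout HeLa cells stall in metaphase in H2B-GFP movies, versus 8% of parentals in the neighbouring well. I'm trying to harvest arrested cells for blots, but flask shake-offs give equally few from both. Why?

My best bet is that the imaging light causes the arrest, with the knockout more sensitive to it. The neighbouring parentals don't control for that, and your flasks were never illuminated.

Film as usual with unilluminated wells of both lines on the same plate, then fix and count metaphases. If only filmed knockouts accumulate, reduce intensity, slices and frame rate. If unilluminated ones do too, suspect stage temperature, pH or imaging medium.

Also fix an unshaken flask culture, including floaters. Excess metaphases there would mean that your harvest is losing them, so keep the medium and skip prewashes.

For blots, try 9 µM RO-3306 for 18 hours, wash out, and shake off both lines 30 to 60 minutes later. That gives matched mitotic populations, although it won't reproduce a light-induced stall.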